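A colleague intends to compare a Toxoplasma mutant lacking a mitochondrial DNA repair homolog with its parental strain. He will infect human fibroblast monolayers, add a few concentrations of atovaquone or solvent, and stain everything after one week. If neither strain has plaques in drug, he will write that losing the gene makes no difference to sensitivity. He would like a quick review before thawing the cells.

Staining after a week is what most of us would do, but it can hide a severalfold difference. An RH-derived TgMSH1 mutant and its parent both look wiped out then, yet the mutant yields far more plaques by day 12. Slow multiplication under the drug is a likelier explanation than dormancy until it breaks down. His mutant may behave similarly. If treated wells are blank, he should look for healthy vacuoles, keep the drug on and fix both strains around day 12. He should claim tolerance only if the mutant's drug-to-solvent plaque ratio exceeds the parent's.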